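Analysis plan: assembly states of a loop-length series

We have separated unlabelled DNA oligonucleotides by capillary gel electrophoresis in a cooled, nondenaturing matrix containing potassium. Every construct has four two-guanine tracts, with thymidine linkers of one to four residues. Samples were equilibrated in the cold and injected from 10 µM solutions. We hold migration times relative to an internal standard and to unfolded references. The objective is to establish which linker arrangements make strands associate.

Late peaks will not be scored as associated on migration time alone. A sieving matrix responds to shape as well as size, and a one-stranded, two-tetrad fold can be slower than its unfolded strand. The known positions come from slab gels, so we will check the capillary order using independently assigned constructs.

Assignments will rest on agreement among four measurements.

1. Imino shifts will count toward a monomer when several of eight resonances exceed 12.0 ppm, and toward a multimer when most lie under 11.7 ppm.
2. Immediate loss of all imino signals in D2O will indicate a monomer. Overnight survival will indicate the buried tetrads of a multimer.
3. Separate tenfold reductions in DNA and potassium will identify monomer resonances by their increased share of the signal.
4. Heating and cooling curves will be collected at 10 µM, 295 nm and 0.2°C per minute. A gap between them will suggest association, while overlap will be supporting evidence only.

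Because association increases with concentration, a multimer in a concentrated NMR sample will not automatically be matched to a capillary peak. Unresolved cases will be reported as unassigned.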